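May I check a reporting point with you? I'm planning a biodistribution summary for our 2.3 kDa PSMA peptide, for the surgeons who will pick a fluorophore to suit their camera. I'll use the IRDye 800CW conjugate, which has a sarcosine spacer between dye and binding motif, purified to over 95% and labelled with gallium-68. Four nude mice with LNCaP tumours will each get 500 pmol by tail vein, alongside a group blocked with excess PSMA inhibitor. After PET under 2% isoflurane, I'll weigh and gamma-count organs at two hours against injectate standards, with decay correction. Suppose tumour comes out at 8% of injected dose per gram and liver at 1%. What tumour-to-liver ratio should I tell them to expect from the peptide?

Eight divided by one gives 8:1, and gamma counting should measure that well. But your surgeons are choosing a fluorophore, so they'll assume the number holds whichever dye they pick. Would it?

IRDye 800CW adds roughly 1 kDa, which is a lot for a 2.3 kDa peptide, and it brings a large hydrophobic framework and several sulphonates. On a molecule this small, changing the dye changes overall charge, lipophilicity and albumin binding, and with them tumour uptake and the split between renal and liver clearance. The spacer may protect PSMA binding, but the body still clears the whole conjugate. Your blocked group tests specificity, so it won't help here either. If another dye merely took liver from 1% to 3%, your ratio would drop below 3.

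I'd tell them about 8:1 for the gallium-68-labelled IRDye 800CW conjugate, at 500 pmol and two hours in these mice. You can't give a ratio for the peptide in general, and if their camera needs another dye, that conjugate needs its own biodistribution.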